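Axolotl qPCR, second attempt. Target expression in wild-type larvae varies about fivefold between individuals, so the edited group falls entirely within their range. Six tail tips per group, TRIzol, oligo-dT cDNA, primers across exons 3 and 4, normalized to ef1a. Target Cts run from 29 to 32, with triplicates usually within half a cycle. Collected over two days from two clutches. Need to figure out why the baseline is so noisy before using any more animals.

I would suspect differences between the larvae or tail samples first. Fivefold is about 2.3 cycles, well beyond your triplicate scatter. In order of likelihood, consider these causes:

1. Clutch, stage or sampling may differ. Plot your existing delta Cts by clutch, day and larval size. If they cluster, use stage-matched siblings collected in one session. Cut a fixed length from previously unclipped tails, since tissue composition and regeneration both affect expression.

2. RNA quality or reverse transcription may vary. Oligo-dT makes degradation especially costly if exons 3 and 4 lie far from the poly(A) tail. Check RNA integrity, then remake cDNA from your highest and lowest samples using equal amounts of DNase-treated RNA and random hexamers. If the gap shrinks, remake them all.

3. Normalization may be unreliable. If ef1a varies by more than about a cycle at equal input, add a second reference such as rpl4. Check for TRIzol carryover with a fivefold cDNA dilution, which should delay ef1a by about 2.3 cycles, and clean up the RNA if the shift is smaller.

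These checks need only your existing data and leftover RNA. If the spread survives them, treat it as biological and use it to size the next experiment. Bear in mind that even a frameshift can leave mRNA levels unchanged, so amplicon sequencing or a protein assay may be the better readout.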